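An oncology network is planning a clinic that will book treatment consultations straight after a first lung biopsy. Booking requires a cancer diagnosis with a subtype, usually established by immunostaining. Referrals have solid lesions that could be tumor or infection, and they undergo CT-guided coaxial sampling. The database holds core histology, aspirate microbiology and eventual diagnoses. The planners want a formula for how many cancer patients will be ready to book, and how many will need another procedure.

The forecast depends on which material reaches a pathologist. A patient can be booked only if tumor is collected, recognized and available for staining. Cores sometimes crumble or pass beside viable tumor, while aspiration still collects malignant cells. The network sends those cells to microbiology, so projecting its records forward would build avoidable repeats into the clinic.

Let N be the annual number of cancers, m the fraction missed by cores, and s the fraction of core-positive cases that can be subtyped. Currently:

Ready = N(1 − m)s.

Now embed part of the aspirate as a cell block. If it detects a fraction r of core misses, and a fraction t of those can be subtyped:

Ready = N[(1 − m)s + mrt].

Cancer patients needing further sampling number N minus Ready. This is slightly conservative, since blocks can also supply immunostains when positive cores are scant. Blocks alone detect less than cores, but provisional values of one tenth for m and one half for r imply about five extra detections per hundred cancers.

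To obtain that gain and measure it:

1. Fix two or three cores in 10% formalin, with organism stains requested.
2. Confirm position against the planning images, take out the gun, and draw through the introducer with a 10 mL syringe before withdrawal. Include stable patients whose coring failed.
3. Reserve sterile, unfixed material for mycobacterial/fungal culture, adding tuberculosis PCR and anaerobic culture as indicated. Settle minimum volumes with both laboratories.
4. Send the balance in formalin for a paraffin block, regardless of core appearance.
5. Treat either malignant result as positive, and pursue suspicious negatives even when cultures grow.
6. Log detection and subtyping by specimen. Estimate m, r, s and t against final diagnoses from surgery, rebiopsy, microbiology or about two years of surveillance, scoring inadequate cancer samples as misses.

The existing database cannot supply r or t. Outside evidence is retrospective and mostly concerns solid lesions at one center, so retain spare rebiopsy capacity until local values are available.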